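When part of a specimen is weakly fastened, routine handling can remove it, and the instrument then reports on a changed object. Bacteria given certain antibiotics grow membrane blisters that soon burst. Flowing medium plucks some off, and these persist, probably contributing to a delay that could be credited to a protective treatment.

Similarly, a newly deposited molybdenum disulfide film can peel from a water filter on soaking, probably for want of close contact. A leak might then be blamed on chemical decay. Each time, physical separation imitates a more interesting process.

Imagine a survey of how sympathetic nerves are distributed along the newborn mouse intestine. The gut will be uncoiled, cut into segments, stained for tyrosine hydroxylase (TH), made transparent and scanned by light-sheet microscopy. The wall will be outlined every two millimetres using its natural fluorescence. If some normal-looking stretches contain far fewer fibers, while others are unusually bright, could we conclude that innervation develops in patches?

Uncoiling and washing supply the force here, and the gut's outer muscle corresponds to the film. It can come away with the myenteric plexus, a dense nerve network, leaving submucosa that looks like a proper outer surface. Sparse stretches could thus be peeled ones, even with nearly flawless micrographs. Bright stretches may have a different explanation, since outlines drawn without viewing TH can enclose intense axon bundles arriving from the mesentery.

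Before claiming patchiness, reconstruct every segment's surface in 3D from both signals and examine all sides for breaks in the muscle. Measure only where the myenteric plexus and the deeper submucosal plexus are complete, retaining faint areas whose layers are sound. Remove incoming bundles by tracing their course, because a brightness cutoff could erase plexus too. Then see whether the patches survive in the trimmed wall.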